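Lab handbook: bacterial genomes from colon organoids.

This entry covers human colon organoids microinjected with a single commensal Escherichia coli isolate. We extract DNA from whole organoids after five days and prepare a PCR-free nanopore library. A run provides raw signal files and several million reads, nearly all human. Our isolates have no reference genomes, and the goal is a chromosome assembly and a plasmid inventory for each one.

E. coli marks its DNA with 6-methyladenine (6mA) at Dam sites, whereas human cells do not. The mark can be called on individual native reads without a bacterial reference. This matters because reads that fail human alignment may still be mostly human, and assembling them all can produce false plasmids and tangled contigs.

1. Basecall with a 6mA model matched to the flow cell. Keep the MM and ML tags, since they hold the calls and FASTQ conversion usually drops them.
2. Align to the most complete human genome available, including mitochondria. Save the aligned reads as negative controls.
3. Find Dam sites in each read's own sequence, expecting about one per 256 bases. Avoid Dcm, whose calls are more vulnerable to basecalling errors.
4. Count probabilities above 0.8 as methylated and below 0.2 as unmethylated. Calculate methylated/(methylated + unmethylated) for each read, so that uncertain sites carry no weight.
5. Select the methylated non-host reads. This is the decisive step, because it excludes escaped human repeats. Start with at least three called sites and a score of at least 0.5. Plot host and non-host scores, then move the cutoff into the valley below the methylated peak, where almost no host reads pass.
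6. Divide selected bases by expected genome size to estimate depth, subsample if necessary, and assemble. Subsampling earlier throws away scarce bacterial reads.
7. Confirm a simple graph and a dam gene. Require each plasmid to be methylated and unlike human repeats, since repeats also form circles.
8. Search rejected reads and run PCR before reporting a plasmid absent, because short or site-poor plasmids can fail selection.

The cutoffs are unvalidated, and the evidence is limited to one strain, older pores and an incomplete human reference. Check the benefit by also assembling all non-host reads and a random subset matched in size to your selection. The procedure cannot handle amplified DNA or Dam-negative strains, or separate two Dam-positive species.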